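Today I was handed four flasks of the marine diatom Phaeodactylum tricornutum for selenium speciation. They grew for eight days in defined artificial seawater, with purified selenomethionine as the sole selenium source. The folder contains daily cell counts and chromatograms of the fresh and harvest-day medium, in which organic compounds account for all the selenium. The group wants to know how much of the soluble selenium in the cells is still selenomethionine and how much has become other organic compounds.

A rushed harvest would count selenomethionine in trapped medium as cell contents and make conversion look smaller than it is. So I need to wash, and the question is with what.

I remember that saline can fall short when marine algae are grown on selenite. Some selenite clings to the cell surface, survives rinsing and is mistaken for an internal pool. That calls for 25 mM phosphate in each of three centrifugal washes, which probably works by competing for binding sites.

These diatoms received only selenomethionine, though, and the medium still showed only organic selenium on harvest day. There is no external selenite supply to coat them, and my question concerns organic compounds anyway. I have no reason to add phosphate or to spend culture comparing washes with and without it. Our ordinary isotonic wash is the right choice.

1. I will count the cells in each flask so that I can express the results per cell.
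2. I will chill saline matched to the osmolality of the medium, since an osmotic shock could release the compounds I want.
3. I will pellet the cultures at 4 °C at our usual speed for this diatom and remove as much medium as I can.
4. I will resuspend and spin three times in that saline to dilute the liquid between the cells, recounting before the last spin to allow for losses.
5. I will freeze the pellets straight away in liquid nitrogen, then extract them alongside a procedural blank.
6. I will run the extracts by HPLC-ICP-MS/MS with standards, including a spiked sample to check selenomethionine recovery and oxidation during handling.

Then I can report selenomethionine and the other organic peaks as shares of soluble selenium in the normal way, leaving any unmatched peaks labeled as unknowns.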